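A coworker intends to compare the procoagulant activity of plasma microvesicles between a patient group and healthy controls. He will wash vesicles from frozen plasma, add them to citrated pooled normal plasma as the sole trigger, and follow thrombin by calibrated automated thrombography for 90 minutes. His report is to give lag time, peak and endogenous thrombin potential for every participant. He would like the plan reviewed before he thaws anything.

The usual first move is his: use plasma without corn trypsin inhibitor (CTI) and let the vesicles work. That can show a gross difference in curve shape, but it won't fill his table. Healthy donors' vesicles mostly give curves that are still unfinished at 90 minutes, and lags longer than about 20 minutes repeat poorly. He would lose areas, overestimate peaks and bias the comparison by excluding weak samples.

Why does this happen? The pool's own tissue factor pathway inhibitor (TFPI) damps the weak trigger. Blocking it shortens lags and, provided CTI is absent, yields complete curves with close duplicates. What starts the reaction is less certain. The vesicles may start it themselves, or their phospholipid might amplify background contact activation. He needn't settle that to choose his conditions, which are the same either way.

I recommend these revisions:

1. Keep the pool free of CTI, and draw it into tubes with little contact activation, for instance Monovette 0.106 M citrate.
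2. Treat the pool with inhibitory anti-human TFPI antibody. For one against the C-terminus, 100 µg/mL for 15 minutes at 37°C works.
3. Add no phospholipid, as it diminishes or abolishes the differences between groups.
4. Combine 70 µL treated plasma, 10 µL washed vesicles at ten times their plasma concentration, and 20 µL Tris-buffered saline with 0.5% albumin. Give the calibrator wells identically treated plasma.
5. Warm for 10 minutes at 37°C, add calcium and fluorogenic substrate, and record for 90 minutes.

The approach works for frozen-plasma vesicles from healthy donors and pancreatic cancer patients, but isn't established for other sources. He should run his weakest sample beside a vesicle-free blank in treated plasma. With a complete sample curve and a flat blank, he has my approval to proceed.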